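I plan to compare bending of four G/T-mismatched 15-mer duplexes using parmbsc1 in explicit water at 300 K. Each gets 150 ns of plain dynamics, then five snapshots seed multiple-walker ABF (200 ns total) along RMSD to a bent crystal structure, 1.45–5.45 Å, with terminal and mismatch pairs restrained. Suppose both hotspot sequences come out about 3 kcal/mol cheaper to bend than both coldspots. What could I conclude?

I first ask whether 200 ns could leave errors as large as 3 kcal/mol. A short duplex bends on roughly nanosecond timescales, the walkers start from equilibrated structures, and the restraints suppress slow fraying and mismatch opening. Backbone substates and ions relax more slowly, but I'd expect residual errors of roughly 1 kcal/mol or less. Those are unlikely to separate both pairs by 3, and agreement between early and late profiles would confirm it.

I also wonder whether the restraints distort the cost. They exclude rearrangements that the protein might exploit, but they apply equally to all four duplexes and keep RMSD reporting on bending, so they mainly define the scope of the result.

I'd conclude that, in parmbsc1 with the mismatch held paired, these two hotspots reach the bent shape more easily than these two coldspots. The gap is about five times thermal energy, or roughly 150-fold in relative population. Two sequences per class cannot establish a general rule or a cause of mutation. If the target is MutS-bound DNA, easier bending should, if anything, help recognition, so this direction would not support the idea that hotspots escape repair because they are stiff.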